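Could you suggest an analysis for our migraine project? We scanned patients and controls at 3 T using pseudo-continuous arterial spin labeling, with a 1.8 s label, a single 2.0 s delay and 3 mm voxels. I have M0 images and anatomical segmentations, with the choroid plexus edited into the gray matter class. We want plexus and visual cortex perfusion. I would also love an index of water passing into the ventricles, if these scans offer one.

Plan on a three-compartment partial volume regression. Within sliding 5×5 windows, fit your difference image as a weighted sum of gray matter, white matter and cerebrospinal fluid (CSF) fractions, then convert the gray matter weight to flow. CSF already holds label at your delay, and leaving it out exaggerates cortex by around 10% and plexus by around 30%, perhaps less with single-delay quantification. Those estimates are preliminary, so compare both fits.

The CSF weight cannot supply your index, because arteries contaminate it. You would need another acquisition, with echo times around 1.3–1.8 s.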